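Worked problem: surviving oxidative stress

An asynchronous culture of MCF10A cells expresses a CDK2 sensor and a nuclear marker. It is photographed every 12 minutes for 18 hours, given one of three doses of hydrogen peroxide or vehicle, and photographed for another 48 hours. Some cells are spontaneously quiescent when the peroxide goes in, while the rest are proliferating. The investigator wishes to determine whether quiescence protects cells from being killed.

The 48 hours between labeling a cell and scoring its fate leave ample time for it to change state. Peroxide drives proliferating cells into quiescence, and these converts tend to survive better than cells that carry on. Survival in the initially proliferating group is thus a weighted average, f × S(converting) + (1 − f) × S(persistent), with f the converting fraction. Should two thirds convert and match the quiescent cells, a comparison of starting states recovers just one third of the advantage. The analysis must accordingly use the entire recording.

1. Compute the sensor's cytoplasmic-to-nuclear ratio in every frame. Each cell present at dosing, together with its descendants, forms one lineage.

2. Assign three classes. Already quiescent lineages are CDK2-low at dosing. Converting lineages begin active, then either drop below 0.6 without mitosis or yield daughters that hold at or below 0.5 from three hours after anaphase. Persistent lineages remain active to death or the final frame. Verify these provisional cutoffs in untreated cells, and specify beforehand how sisters with different fates are treated.

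3. Record death when a nucleus condenses without dividing, and close a lineage at its last death. Present Kaplan–Meier curves and class frequencies for each dose, with the comparison of starting states beside them. As this endpoint rewards division, recalculate with weights of one half for daughters and one quarter for granddaughters.

4. Correct for the time needed to convert. Rapid deaths fall into the persistent class by default and exaggerate protection. Select a fixed time after most conversions, classify the cells still living, and compare their later survival. Exclude terminal drops in signal from the definition of conversion.

5. Expose wild-type and p21-knockout cells to both peroxide and vehicle. The knockout lacks spontaneous quiescence and should suffer a greater stress-dependent loss if quiescence protects. The other roles of p21 make this evidence supportive only.

Conversion ranges from a small minority to nearly every cell, depending on the stress, and must be measured each time. The conclusions cover about two days and do not establish lasting regrowth.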